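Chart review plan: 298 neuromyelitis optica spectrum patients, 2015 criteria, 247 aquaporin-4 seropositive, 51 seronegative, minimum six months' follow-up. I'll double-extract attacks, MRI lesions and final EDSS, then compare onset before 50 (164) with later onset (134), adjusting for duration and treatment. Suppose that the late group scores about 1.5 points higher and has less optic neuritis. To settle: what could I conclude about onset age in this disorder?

Your seronegative patients deserve a look first, since some may have MOG antibody disease, which tends to bring more optic neuritis and better recovery. If they cluster in the younger group, they could push both findings in your direction. But they make up only 17% of the cohort. Even if all 51 were in the younger group, they would form 31% of it and need to score nearly five EDSS points below seropositive patients to create your whole gap. A more plausible imbalance of 10–15 percentage points, with a two-point disability difference, contributes roughly 0.2–0.3 points. It would likewise shift optic neuritis frequency by only a few percentage points. Repeating the analysis in your 247 seropositive patients is easy, and I would expect the pattern to hold.

The other issue is what EDSS captures. It weights walking heavily and vision relatively lightly, so more myelitis and less optic neuritis will itself raise the score. That is part of the phenotype you are describing, but it means a lower score in younger patients could conceal serious visual loss. Age-related comorbidity may add something too, although it is unlikely to supply the full 1.5 points in a disorder where major disability usually follows identifiable attacks. Your attack and MRI data will help you check that correspondence.

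You could reasonably conclude that, in your cohort, onset at 50 or later is associated with greater EDSS disability and less optic neuritis, with the disability difference persisting after adjustment for duration and treatment. Report the adjusted difference with the seropositive-only estimate beside it. This supports onset age as a prognostic marker, while leaving open how much reflects attack location, poorer recovery or ageing itself. It wouldn't establish 50 as a biological threshold, or show that the same relationship holds within the small seronegative group.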